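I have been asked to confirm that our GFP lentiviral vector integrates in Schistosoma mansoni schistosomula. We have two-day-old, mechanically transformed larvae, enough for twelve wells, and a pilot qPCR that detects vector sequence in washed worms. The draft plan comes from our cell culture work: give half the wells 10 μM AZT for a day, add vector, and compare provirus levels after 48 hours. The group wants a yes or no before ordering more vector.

The draft makes everything depend on a drop with AZT, and I should not expect one. Intact schistosomula can give about the same provirus signal with antiretrovirals as without, or more, even when the vector integrates. I could end up rejecting a working vector.

Would nevirapine rescue the design? It needs no metabolic activation, but it can leave the signal undiminished too, as can an integrase inhibitor. Perhaps the worms exclude or export these drugs, though that is untested. I need controls that work regardless of drug delivery.

1. I will split DNase-treated vector into matched doses and heat one at 65°C for two hours. At 24–48 hours after exposure, I will measure early and late vector cDNA. The heated group should be near background.

2. I will preamplify between the vector and abundant host retrotransposons with two independent anchor sets, then run vector-specific qPCR. Relative provirus is preamplified copies divided by copies in equally diluted, unamplified DNA. Active vector should clearly exceed heated vector.

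3. Because heating cannot exclude DNA delivered by intact particles, I will sequence vector–genome junctions. Reads need the vector end plus at least 30 uniquely mapped host bases at mapping quality 30. I will remove duplicates and merge sites within 250 bases.

4. I will report separately the junctions where the terminal CA of the long terminal repeat directly meets host DNA. Only around a tenth may carry this integrase signature, and the rest could include recombination or library artifacts.

5. Any AZT wells will be exploratory, with the same stocks tested on mammalian cells to check the reagents. Evidence for the insensitivity is thin, so modest inhibition remains possible.

My answer will be yes if heating abolishes the signal and authentic junctions are present, even if AZT changes nothing. Otherwise I will suspect plasmid carryover or unintegrated DNA. GFP expression needs its own assay.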